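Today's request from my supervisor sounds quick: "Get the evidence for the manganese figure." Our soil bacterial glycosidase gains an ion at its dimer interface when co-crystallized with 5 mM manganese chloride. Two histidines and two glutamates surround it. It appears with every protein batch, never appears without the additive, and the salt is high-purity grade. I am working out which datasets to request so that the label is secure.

What could make that label wrong? Zinc from plasticware, buffers or the protein itself could share or dominate the site, since it generally outbinds manganese at such ligands. Repeat batches and purity arithmetic identify no element. A Mn jump would not settle it either, because a fifty-fifty site still roughly triples its signal there. Above all, my request must include zinc energies.

1. I need fluorescence spectra, excited near 12 keV, of crystals with and without additive, to learn which metals are anywhere in the sample.
2. After scanning zinc's edge and every other candidate's, I need low-dose anomalous pairs from a single crystal: 6.50/6.60 keV (Mn), 9.60/9.70 keV (Zn), and 7.07/7.17 keV if iron appears.
3. I will make anomalous difference maps with one phase set and resolution cutoff. Since σ heights vary with noise, I will convert peaks to A = f″(S) × site peak / mean ordered-sulfur peak, taking f″(S) as 0.8 near the Mn edge and 0.4 near the Zn edge.
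4. A is approximately the sum of each metal's occupancy times its f″. Each metal gains about 3.4 electrons across its own edge while the other stays level, so q(Mn) ≈ [A(6.60) − A(6.50)]/3.4 and q(Zn) ≈ [A(9.70) − A(9.60)]/3.4. Weak sulfur peaks and unequal B-factors make these estimates rough.
5. The legend will say "mixed" if both edges jump, "manganese" if only Mn jumps in adequate data, and "provisional" if I cannot test the competitors properly.
6. I will also co-crystallize with 1 mM MnCl₂ plus 10 µM ZnCl₂, looking for a larger relative zinc signal. I will avoid millimolar zinc, which risks precipitation, and stay within one crystal form because packing affects binding. An empty site with dilute zinc alone would not clear zinc.

There is little evidence on how often zinc intrudes, so our own crystals must decide. The legend cannot claim where any zinc came from or which metal the bacterium uses.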